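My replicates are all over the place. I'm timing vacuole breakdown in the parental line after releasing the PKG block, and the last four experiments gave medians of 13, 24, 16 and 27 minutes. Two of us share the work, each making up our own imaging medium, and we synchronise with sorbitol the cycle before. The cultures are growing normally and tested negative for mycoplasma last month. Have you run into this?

This is a common problem with egress timing, and my first suspect is the two imaging media, or something else that differs between you. Your medians fall into two groups, 13 and 16 versus 24 and 27, so check whether they sort by person. With four runs that is only a clue, but it costs nothing.

Compare recipes, and ask whether either of you adds E64 to stop the red cells bursting. It can also delay vacuole breakdown, by about the gap between your groups. Not every lab sees this, so if the slow runs had it, test one prep with and without, and leave it out for timing.

Bicarbonate-buffered RPMI turns alkaline quickly in air, and differences in pH, HEPES or Albumax could shift the timing. Make one shared batch with 25 mM HEPES, check that it is pH 7.2 to 7.4 at 37 °C, and warm capped aliquots just before use. Measure the pH left in the dish after a run too.

Temperature is next, as a few degrees of cooling slows egress noticeably. Preheat the stage and objective for an hour, keep washes warm, and put a probe in a dummy dish, because an unheated oil objective cools the very cells you are watching.

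After that comes the washout. Leftover inhibitor delays release, particularly with ML10, so agree on a routine such as two washes in at least 100 pellet volumes, with time zero at the first resuspension. Parasite age matters as well, since a single sorbitol treatment leaves a broad window, and younger schizonts respond late. Let Percoll-purified schizonts invade for 1 to 2 hours before the sorbitol, then block at a fixed age for about 4 hours.

To separate these, split one blocked prep and have each of you wash and image it in both media, alternating the order and releasing each aliquot just before its movie. If timing follows the medium, the shared batch should fix it. If it follows the person, watch each other's washes and blind-score the same movie. If all four agree, look at daily differences in age and temperature.

A few minutes of variation will probably remain, so run the parental line alongside every mutant and compare within each day.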